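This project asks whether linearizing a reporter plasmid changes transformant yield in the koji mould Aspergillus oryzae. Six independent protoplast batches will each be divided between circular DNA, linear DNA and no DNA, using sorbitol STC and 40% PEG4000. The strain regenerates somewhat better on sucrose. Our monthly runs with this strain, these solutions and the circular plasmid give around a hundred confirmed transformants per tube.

We will retain the existing solutions and analyse the counts as paired observations. Buffer sugar becomes a concern when a fungus lacks a working protocol, because a borrowed recipe or a sugar chosen for regeneration can then yield almost nothing. Ilyonectria, for example, may require mannitol, and such cases call for crossing sugars with PEG concentrations. Our monthly runs already show that this strain transforms dependably in sorbitol, so that screen is unnecessary. Better regrowth on sucrose gives no reason to alter the buffer.

Within each batch, both plasmid treatments will receive equal protoplast numbers and DNA masses and be plated on the same medium. Plates will be coded before counting. We will repeat any batch whose control without DNA grows under selection.

For each batch, we will calculate ln(linear count / circular count). We will average the six values, form a 95% t interval with five degrees of freedom, and exponentiate to report a fold change. Randomly chosen colonies from both treatments will undergo PCR and fluorescence checks alongside the wild type after six subcultures.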